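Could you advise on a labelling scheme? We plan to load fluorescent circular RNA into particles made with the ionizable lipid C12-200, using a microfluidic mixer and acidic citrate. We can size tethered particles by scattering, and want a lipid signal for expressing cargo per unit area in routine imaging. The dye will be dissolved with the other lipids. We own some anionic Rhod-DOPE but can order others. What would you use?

Start by asking whether a lipid still goes to the surface once it carries a fluorophore. Something added purely for detection can give a molecule abilities that it lacked. In yeast, adding a tag to a protein's end can let it correct a growth defect that the untagged form leaves untouched, though how is unknown.

In your mixture, the new ability could be pairing with positively charged C12-200. A dye buried that way would increase in step with the RNA, concealing any real rise in cargo per area among larger particles.

Rhod-DOPE premixed with MC3 scales with volume, probably through such pairing, and cargo per rhodamine is almost the same at every size. That evidence covers just one ionizable lipid, so I can only suspect it of yours. Order a labelled PEG-lipid, which measures area in the MC3 system. Make a pilot batch, correct for field decay if you use evanescent excitation, and plot log intensity against log scattering radius. Adopt the label if the slope is close to 2.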